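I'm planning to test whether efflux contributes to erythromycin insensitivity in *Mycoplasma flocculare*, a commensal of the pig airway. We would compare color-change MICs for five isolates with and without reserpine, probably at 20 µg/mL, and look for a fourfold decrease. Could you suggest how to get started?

Establish a tolerated dose first. In its relative *M. hyopneumoniae* (ATCC 25934 lineage), adding 20 µg/mL restricts growth without antibiotic and could mimic efflux, while 5 µg/mL spares growth and still reveals large shifts. Your species may behave similarly.

Compare antibiotic-free cultures at 5, 10 and 20 µg/mL against matched solvent and untreated cultures. If solvent delays the color change, reduce it and repeat. Pick the highest dose causing no delay, and confirm it with daily colony counts for 96 hours. Use that dose, keeping reserpine-only, solvent-only and untreated controls throughout.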